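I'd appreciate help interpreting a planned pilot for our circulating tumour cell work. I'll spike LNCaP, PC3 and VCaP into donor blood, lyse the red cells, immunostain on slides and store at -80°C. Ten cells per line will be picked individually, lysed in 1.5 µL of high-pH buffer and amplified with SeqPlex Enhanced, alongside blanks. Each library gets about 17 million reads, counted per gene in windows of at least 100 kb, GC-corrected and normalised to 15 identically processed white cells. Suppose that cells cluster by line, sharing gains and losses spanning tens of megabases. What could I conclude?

For these profiles to mislead despite clean blanks, an error would have to arise only when a cell is present. Uneven amplification and template loss are the obvious candidates, since each locus starts with just a few copies. However, a segment of tens of megabases averages over many windows and thousands of fragments. Random dropout adds local noise, and even loss of a whole chromosome during picking would not recur across ten cells in a line-specific pattern.

A reproducible bias could escape the white cell reference if tumour cells differed in lysis or replication state. To explain the result, though, it would have to mimic long, contiguous steps at different positions in each line. That is unlikely after GC correction, as such biases mostly produce waves or noisy individual cells. Comparison with bulk DNA from the same cultures would confirm the segments.

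The reasonable conclusion is that the workflow, including staining and freezing, recovers genuine large-scale copy number patterns from single cells and distinguishes these three lines. The values are relative to each cell's average ploidy. The pilot does not establish single-gene accuracy, the reality of small differences between cells, or performance on fragile patient cells, but it supports proceeding to patient samples for broad gains and losses.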